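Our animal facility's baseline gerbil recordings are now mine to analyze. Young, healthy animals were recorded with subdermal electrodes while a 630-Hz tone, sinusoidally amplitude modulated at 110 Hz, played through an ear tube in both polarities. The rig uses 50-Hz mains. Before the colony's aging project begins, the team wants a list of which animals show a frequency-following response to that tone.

A gerbil's ear receives 520, 630 and 740 Hz from this stimulus, and none is a mains harmonic. Healthy humans can show a sideband response without a detectable carrier peak, so checking just 630 Hz might miss animals too. I do not know how often that happens in gerbils, and will log which frequencies pass.

In each polarity-difference spectrum, I will take all three powers over their local noise means, using 20 clean bins apiece. An animal joins the list if any ratio tops 4.54, the threshold for 0.05/3.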